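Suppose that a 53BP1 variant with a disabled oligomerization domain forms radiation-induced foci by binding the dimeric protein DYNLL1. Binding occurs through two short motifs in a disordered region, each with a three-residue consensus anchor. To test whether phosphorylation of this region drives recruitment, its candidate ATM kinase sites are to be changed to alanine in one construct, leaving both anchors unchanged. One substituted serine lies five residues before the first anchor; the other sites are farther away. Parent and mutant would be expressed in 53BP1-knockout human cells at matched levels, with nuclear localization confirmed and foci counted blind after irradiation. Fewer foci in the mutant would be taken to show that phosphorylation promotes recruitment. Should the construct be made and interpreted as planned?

The knockout background removes endogenous 53BP1 as a source of recruitment, while matched expression, confirmed nuclear localization and blind counting cover the obvious trivial causes of fewer foci. Multiple substitutions are unlikely to unfold a region that is already disordered, and combining them is reasonable when the question concerns the region as a whole.

The mutant nevertheless differs from its parent in two ways: it cannot be phosphorylated at these sites, and it has different side chains. The second difference matters if any of them contacts DYNLL1. Preserving the anchors would exclude that only if they were the entire binding surface. In fact, DYNLL1 binds roughly eight residues as an extended strand along its groove, with much of that strand preceding the anchor, and flanking residues influence affinity.

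The more distant sites are therefore less concerning, but a serine five residues before the anchor lies at or just beyond the edge of the contact. Alanine might be tolerated there, or it might weaken binding by removing a hydrogen bond, regardless of phosphorylation. The spacing alone cannot decide this.

Could the second motif compensate? Possibly, but paired motifs bind cooperatively, and this variant relies on DYNLL1 because its own oligomerization domain is disabled. A modest loss of affinity could thus reduce foci, giving exactly the result predicted for lost phosphorylation. None of the planned controls separates these explanations.

I would make the construct, but add one control before interpreting it: compare DYNLL1 affinity for unphosphorylated parent and mutant fragments spanning both motifs and the substituted sites. If binding is equivalent, fewer foci would support a role for phosphorylation in recruitment. If the mutant binds more weakly, restore the nearby serine and test the remaining sites, leaving that serine's role unresolved.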